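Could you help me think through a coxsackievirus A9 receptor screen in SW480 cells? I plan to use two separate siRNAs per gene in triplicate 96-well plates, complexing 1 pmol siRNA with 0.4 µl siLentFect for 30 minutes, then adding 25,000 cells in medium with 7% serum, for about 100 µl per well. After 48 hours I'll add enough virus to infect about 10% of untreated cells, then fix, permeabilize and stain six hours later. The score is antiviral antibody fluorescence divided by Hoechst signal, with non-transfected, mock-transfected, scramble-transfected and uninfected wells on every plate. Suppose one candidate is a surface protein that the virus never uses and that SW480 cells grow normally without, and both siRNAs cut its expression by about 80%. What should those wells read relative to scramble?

Picture what one of your SW480 cells goes through. It arrives freshly detached, lands among lipid complexes, and takes them up while it settles over the next few hours. It sees about 10 nM siRNA and 0.4 µl of lipid in 100 µl, with serum present, which is an ordinary, fairly mild exposure. Over two days it recovers its surface proteins, divides once or twice, and loses most of a protein it doesn't need. Its neighbour in the scramble well has had the same handling.

Could it be too sick by then to support the virus? A stressed cell translates poorly and makes less viral antigen, which could resemble receptor loss. To mislead you, though, that stress would have to be substantially greater than with scramble. Lipid and general RNA effects are shared, and losing this protein doesn't impair growth. Sequence-specific toxicity remains possible, but is unlikely to strike with both independent siRNAs. Dividing by Hoechst corrects for modest cell loss, while the raw Hoechst signal and your mock and non-transfected wells would reveal heavier damage.

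The cell may also be fairly crowded by 48 hours, which can alter susceptibility, but it is equally crowded in the scramble wells. When the virus arrives, the cell still offers its real receptors and an intact entry route. If infected, it spends the next six hours uncoating the virus, replicating its RNA and accumulating capsid protein. You fix it at about the end of one cycle, before much lysis or secondary spread, and infecting only about 10% of cells leaves the signal room to move either way.

Those wells should therefore read about the same as scramble with both siRNAs, giving an antibody-to-Hoechst ratio near 100% of the scramble value and clearly above the uninfected background. The 80% knockdown removes nothing the virus needs, so the candidate should score as a non-hit.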